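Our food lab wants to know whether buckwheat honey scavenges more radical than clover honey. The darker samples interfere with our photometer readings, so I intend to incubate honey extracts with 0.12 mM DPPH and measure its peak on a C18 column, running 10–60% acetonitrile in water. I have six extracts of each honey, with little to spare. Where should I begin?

Save the extracts until you know how much DPPH survives your gradient. Water-rich runs convert it to DPPH-H, so 0.12 mM will probably disappear without any honey.

Run the reagent by itself in half-millimolar steps up to 3 mM, keeping your intended gradient and injection volume. Find where the area ratio of radical (517 nm) to DPPH-H (330 nm) stops rising, and exclude detector saturation. Assay above that point, with proportionately stronger extracts. The bend may lie near 2 mM, making 2.5 mM sensible, although this is poorly established across columns.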